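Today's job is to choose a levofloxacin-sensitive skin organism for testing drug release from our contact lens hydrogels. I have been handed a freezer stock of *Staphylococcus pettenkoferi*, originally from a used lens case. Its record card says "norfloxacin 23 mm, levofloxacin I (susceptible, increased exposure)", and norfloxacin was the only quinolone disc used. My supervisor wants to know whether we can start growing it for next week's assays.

Nobody has actually put levofloxacin on this strain. The card's category must have come from the norfloxacin zone passing 17 mm. That bothers me, because an ordinary *S. pettenkoferi* gives something like 36 mm. With so much room above the cutoff, a resistant one can drop into the low twenties and still be waved through. If ours is resistant, I might blame the hydrogel for growth that the released drug could never have stopped.

So the first thing I need is a levofloxacin minimum inhibitory concentration by broth microdilution. At 1 mg/L or below, the card stands under EUCAST version 15, and I gain a useful number for planning the assays. Above that, I will cross-check by gradient strip, correct the card if resistance holds, and choose another stock. Running the same disc again would not settle anything.

Little is known about how often this species slips through, and our strain may be fine. I will ask my supervisor to wait for the measurement before we commit any lenses.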